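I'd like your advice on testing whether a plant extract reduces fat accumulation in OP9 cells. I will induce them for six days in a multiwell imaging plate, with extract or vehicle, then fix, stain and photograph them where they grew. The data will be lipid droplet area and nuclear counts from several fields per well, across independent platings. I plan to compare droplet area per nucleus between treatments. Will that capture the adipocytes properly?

Your measurements will come from an attached layer of cells, in which adipocytes and their less differentiated neighbours are photographed side by side. The cells in each field are the ones that grew there.

Recovery becomes a concern when an induced culture is detached and centrifuged, and only part of the tube is kept. Cultured adipocytes rise in some preparations and sink in others. With OP9 at day six they join the pellet, so someone who saves only the surface throws them away. That kind of harvest calls for checking the fractions first.

You are fixing and imaging the cells in their wells, so they are never divided into fractions. Whether they would float or pellet has no bearing on your comparison, and you need neither a test spin nor size sorting.

Stain and image the extract and vehicle wells identically, divide droplet area by nuclear count for each well, and compare treatments across your independent platings. Go ahead with the assay as you have planned it.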